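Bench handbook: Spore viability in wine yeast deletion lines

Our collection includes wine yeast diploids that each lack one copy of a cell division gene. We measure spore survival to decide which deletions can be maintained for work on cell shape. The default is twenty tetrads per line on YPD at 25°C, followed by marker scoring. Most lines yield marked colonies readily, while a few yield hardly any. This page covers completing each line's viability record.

1. Divide marked colonies by unmarked colonies. A heterozygote should give about one, so lines near that value can stay on YPD.
2. For the others, test the medium before recording lethality. Cool, rich plates can still be hostile: in laboratory strain W303, hof1Δ spores die on YPD at 25°C, while most grow on synthetic glucose plates. That evidence concerns one gene in one background, so wine strains need their own comparison.
3. Make plates with 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose and 20 g agar per litre, plus complete supplements. Omit selection so that wild-type sisters provide a reference.
4. Share tetrads from one sporulation between these plates and YPD, each at 25°C and a cooler temperature. This separates the effects of medium and temperature.
5. Recalculate the ratios after roughly four to seven days, waiting longer if small colonies are still emerging.
6. Record viability together with its conditions. Use the best condition for all later growth, because a medium that kills spores may also harm established cells.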